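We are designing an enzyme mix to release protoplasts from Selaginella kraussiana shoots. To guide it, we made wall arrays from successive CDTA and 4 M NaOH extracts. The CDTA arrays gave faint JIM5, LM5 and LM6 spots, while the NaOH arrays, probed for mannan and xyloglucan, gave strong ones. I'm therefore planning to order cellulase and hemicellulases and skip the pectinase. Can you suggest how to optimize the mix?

Keep pectinase on the order until you have probed the NaOH arrays with JIM5, LM19, LM5 and LM6. Alkali is what mainly frees spikemoss pectin epitopes, so faint CDTA spots cannot justify omitting the enzyme. JIM5 can still report homogalacturonan after this de-esterifying treatment, and LM19 covers what it overlooks. The pattern rests largely on one species, so compare your two extracts at equal starting wall mass, below saturation. If pectin appears, test the mix across several pectinase doses. If it doesn't, analyze sugars in the walls, extracts and residue before deciding.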